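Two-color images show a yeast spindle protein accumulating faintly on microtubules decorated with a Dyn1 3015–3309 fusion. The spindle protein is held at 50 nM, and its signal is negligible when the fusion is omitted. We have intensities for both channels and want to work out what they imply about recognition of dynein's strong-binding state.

Recruitment equals bound fusion multiplied by partner carried per fusion. With excess polymerized tubulin T, the fusion's bound fraction is Bmax × T/(Kd + T).

Stalk register can affect both factors. Starting at 3015 instead of 3019 gives the weak 89:82 register, raising Kd and potentially reducing partner binding. Adding more fusion compensates only for occupancy.

The conformation must therefore change. Graft Dyn1 3097–3220 directly onto seryl-tRNA synthetase's coiled coil, or cross-link a 3019–3309 fusion through K3077C/A3250C under non-reducing conditions. Then compare recruitment at equal amounts of bound fusion.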